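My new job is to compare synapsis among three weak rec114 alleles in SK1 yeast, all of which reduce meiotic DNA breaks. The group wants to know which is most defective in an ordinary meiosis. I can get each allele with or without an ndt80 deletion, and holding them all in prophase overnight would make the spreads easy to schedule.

Holding them could alter my answer. In BR1919-8B, 48 hours of arrest at 18°C gives some severe spo11 hypomorphs synaptonemal complex in nearly every prophase nucleus, while others, in practice, gain little. That isn't established for rec114 or SK1, but I can't assume overnight arrest preserves the gaps or the order.

Unarrested scoring hasn't been shown to rank better, yet it describes ordinary meiosis. I'll sporulate NDT80 strains at one temperature, locate peak synapsis by time course, and score Zip1 in at least 100 Red1-positive nuclei each, roughly matching stages.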